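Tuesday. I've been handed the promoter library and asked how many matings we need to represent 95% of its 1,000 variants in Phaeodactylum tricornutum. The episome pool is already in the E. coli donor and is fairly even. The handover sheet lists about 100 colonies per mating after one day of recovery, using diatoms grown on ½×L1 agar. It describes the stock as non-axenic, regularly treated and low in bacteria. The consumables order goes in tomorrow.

I should grow the recipients on ½×L1 agar with 5% LB, and budget from there. Simply scaling up the handover figure would lock in about half the attainable harvest and half the colonies per cell. Our few bacteria don't justify that, though I'll check for overgrowth under the microscope.

For even representation, I need N = −1,000 × ln(0.05), or about 3,000 independent exconjugants. That means 30 matings at the old yield, or around 15 with LB. With the doubled harvest too, I'd need roughly a quarter as many growth plates.

So I'll include 50 mL LB per litre in both growth and mating agar, grow for four days at 18°C under lights, and use 200 µL at 5 × 10⁸ cells/mL per mating. Recovery stays at one day. A second would roughly triple the colonies, but siblings add no coverage.

The doubling isn't established across strains. I'll order enough for 30, compare the two media at equal cell density, and let that pilot fix the final number.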